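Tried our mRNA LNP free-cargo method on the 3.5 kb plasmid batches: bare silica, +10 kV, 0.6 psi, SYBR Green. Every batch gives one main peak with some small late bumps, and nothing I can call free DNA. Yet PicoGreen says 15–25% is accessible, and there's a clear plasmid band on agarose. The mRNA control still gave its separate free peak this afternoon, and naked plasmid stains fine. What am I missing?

The free plasmid is probably hidden under your main peak. SYBR Green appears to stain DNA inside intact LNPs too, and under these conditions plasmid can co-migrate with the particles even though mRNA resolves.

Suppress electroosmotic flow and reverse the polarity. Rinse with a dynamic neutral coating instead of NaOH, fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green, and start at −10 kV with 0.6 psi forward pressure. Free DNA should arrive well ahead of the particles, though you may need to tune the voltage-to-pressure ratio.

This may not suit every formulation, so run naked plasmid at 20% of your total DNA concentration, alone and spiked into LNPs. Then work through these:

1. If the early peak grows in proportion, you've found it. Disrupt another aliquot with propanol for ten minutes before staining, titrating from 10 to 50% until release plateaus. Signal should shift into that peak.

2. If the spike is recovered where the unspiked sample has nothing, your accessible DNA is probably particle-bound. PicoGreen sees exposed DNA, and a gel can pull loosely held plasmid off. Try a heparin titration to release it, checking by DLS that the particles survive.

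3. If the spike still vanishes into the particle peak, suspect binding, and check the sample is near pH 8 to reduce their positive charge.

4. If plasmid alone never appears, push it through by pressure only. A signal means checking the coating and polarity. No signal points to adsorption or poor staining in that buffer.

Calculate percent free from intact and disrupted aliquots against matrix-matched plasmid standards, correcting for dilution and checking recovery and linearity. Area percentages overstate it because encapsulated DNA stains weakly.

Meanwhile, use agarose densitometry against plasmid standards, and report the PicoGreen figure as accessible DNA.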